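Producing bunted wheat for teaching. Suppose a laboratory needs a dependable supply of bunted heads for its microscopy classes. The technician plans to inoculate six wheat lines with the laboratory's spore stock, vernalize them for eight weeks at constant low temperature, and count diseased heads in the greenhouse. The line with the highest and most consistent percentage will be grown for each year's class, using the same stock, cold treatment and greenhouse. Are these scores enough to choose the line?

The scores are sufficient, because they are obtained under the conditions in which the teaching material will be produced. Trouble arises when greenhouse counts are used to judge resistance on farms: after lengthy vernalization, some wheat lines exceed a bunt cutoff indoors although they pass it outdoors against the same inoculum. The technician is making no prediction about a field crop. A line that bunts freely on the greenhouse bench will supply the class, whatever it does outside. The laboratory should therefore choose the line with the most reliably high indoor count and multiply its seed.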